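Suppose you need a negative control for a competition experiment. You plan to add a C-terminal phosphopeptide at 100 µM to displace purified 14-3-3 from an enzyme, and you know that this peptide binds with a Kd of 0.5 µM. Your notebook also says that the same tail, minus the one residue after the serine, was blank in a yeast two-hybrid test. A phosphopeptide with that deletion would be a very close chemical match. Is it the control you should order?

No, because it will probably compete. Think about what the yeast had to do. They had to phosphorylate that tail and keep it phosphorylated before 14-3-3 could bind. Removing the neighbouring residue can hurt both phosphorylation and binding, and two moderate defects can give you a blank plate. Your peptide supplier repairs one of them for you.

So start from the parent and multiply its Kd by about 3 to 25. You get roughly 1.5 to 12.5 µM, which is tighter than some working native tails. At 100 µM, your supposed negative control sits at least eight times above that estimated Kd. If it displaces the enzyme, you might dismiss a perfectly specific effect as an artefact.

Order the unphosphorylated parent as your control. Now, my multiplier comes from very few tails, so check it if you care about the deletion. Titrate about 10 nM labelled phosphopeptide with 14-3-3 gamma and fit the curve. Then examine phosphorylation on its own, with a phosphate-affinity gel of the yeast-expressed tails, to understand that blank plate.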